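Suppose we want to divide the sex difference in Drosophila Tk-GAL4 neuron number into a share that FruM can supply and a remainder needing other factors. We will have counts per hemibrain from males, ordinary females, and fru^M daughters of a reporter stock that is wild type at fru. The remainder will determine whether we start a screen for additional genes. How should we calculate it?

Ordinary females lack the male-specific cells, so the remainder is 1 − F/M, where F and M are their mean counts in masculinized females and males. But F depends on both fru alleles. For unknown reasons, it falls short in fru^M/+ and reaches M in fru^M/fru^4-40. The planned daughters therefore yield a remainder even though FruM can supply the whole set. Labeling with fru^FLP also changes the genotype, since limited evidence marks it as hypomorphic. Other neurons would require comparing both female genotypes with males. Here, measure F over the deficiency, with tools outside fru, before considering a screen.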